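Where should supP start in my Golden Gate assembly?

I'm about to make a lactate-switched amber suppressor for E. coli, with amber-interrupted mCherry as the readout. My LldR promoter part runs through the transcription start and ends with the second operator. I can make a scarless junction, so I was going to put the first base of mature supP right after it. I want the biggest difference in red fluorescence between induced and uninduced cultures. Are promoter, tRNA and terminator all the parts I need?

You need a fourth part, a self-cleaving hammerhead ribozyme. Assemble the promoter with its operators, then the hammerhead, supP and the terminator.

Even a scarless junction leaves operator RNA on the front of your tRNA. People expect RNase P to deal with that because it removes natural leaders, yet supP fused this way to the LldR promoter can give no suppression whatsoever. With the hammerhead in between, it gives inducible readthrough. That is practical experience with the same parts you are using.

Save your scarless junction for the boundary between ribozyme and tRNA, because the cut must land immediately before supP's first nucleotide. Also, don't copy a hammerhead unchanged from an unrelated construct. Its 5′ arm has to be complementary to the first bases of your tRNA.

You may be tempted to use supP's own leader there instead, but nobody should count on that without checking it.

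Since you want contrast, avoid strains lacking release factor 1, where uninduced readthrough stays substantial. Put the four-part assembly in a suppressor-free strain with normal release factors.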